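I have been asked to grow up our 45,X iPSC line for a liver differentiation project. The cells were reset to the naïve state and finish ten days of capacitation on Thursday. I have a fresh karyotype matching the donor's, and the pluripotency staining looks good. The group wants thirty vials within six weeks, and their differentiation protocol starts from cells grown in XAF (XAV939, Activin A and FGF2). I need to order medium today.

Is there any reason to change their medium? There would be if these cells had just silenced a second X. XAF does not protect that chromosome despite its continued Wnt inhibition, so I would expand in E8 and watch for the joint loss of XIST clouds and H3K27me3 domains.

But this line is 45,X. Its only X stays active, which leaves no inactive X to erode. I will order XAF to match their protocol, expand as usual and freeze the thirty vials after our routine quality checks.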